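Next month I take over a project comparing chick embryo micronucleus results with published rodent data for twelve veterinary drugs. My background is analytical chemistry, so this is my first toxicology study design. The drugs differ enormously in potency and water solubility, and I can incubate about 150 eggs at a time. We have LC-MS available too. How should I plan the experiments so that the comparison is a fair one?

Test each drug up to its own toxicity or solubility limit, then compare positive and negative calls, since mg per egg doesn't translate to rodent mg/kg.

1. Grade the rodent data first, noting route and evidence of marrow exposure. Check that you have both positives and negatives, and fix your decision criteria.
2. Practise with controls until your background counts are stable. Dose the inner shell membrane on day 8 and sample on day 11.
3. Use water (300 µL) for soluble drugs and isopropyl myristate (50 µL) for lipophilic ones.
4. Range-find in half-log steps with three or four eggs each, up to 100 mg per egg. The top dose should leave at least 40% alive.
5. Run three or four twofold doses, vehicle and cyclophosphamide (0.05 mg per egg). Ten eggs per group, with extras at the top, fits two drugs per batch.
6. Score 1,000 erythrocytes from each of six eggs per group, blind, treating the egg as the statistical unit. Repeat independently, making about twelve main batches.
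7. If a drug is strongly toxic below 1 mg per egg without raising micronuclei, range-find again and retest with a single day-9 dose, still sampling on day 11, before calling it negative. Older embryos may tolerate enough to reveal a missed effect.

Use the LC-MS on blood from satellite eggs, prioritising negatives, to distinguish inactivity from poor uptake. A negative without toxicity is only valid with that proof of exposure. Sample within hours of dosing as well as on day 11, or you may miss rapidly cleared drugs.

Report agreement drug by drug, because with twelve, one mismatch shifts concordance by eight percentage points.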